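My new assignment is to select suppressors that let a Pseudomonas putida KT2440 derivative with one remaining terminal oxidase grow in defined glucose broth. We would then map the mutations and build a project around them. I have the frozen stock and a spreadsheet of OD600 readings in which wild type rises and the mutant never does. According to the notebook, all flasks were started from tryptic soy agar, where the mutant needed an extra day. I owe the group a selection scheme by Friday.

Every flat curve began with a slow colony lifted from rich agar straight into defined liquid. Nutrition and physical format changed together, so I do not yet know that there is a defect to suppress. Bordetella bronchiseptica with only the Cta1 oxidase fails after such a transfer, yet grows much like wild type after a passage on the solid form of its broth. If our strain behaves similarly, I could spend months mapping mutations it never needed. That precedent is qualitative, unexplained and limited to one background, so I will test it here first.

1. I will pour plates of our exact glucose medium, with the same supplements and 1.5% agar.
2. I will revive the original stock on tryptic soy agar at 30°C, starting wild type a day later so that both are ready together.
3. I will restreak typical colonies of both strains once on the glucose plates, checking daily and provisionally allowing two to three days. This is the essential step, because the cells meet the new nutrients while still on a surface.
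4. I will inoculate glucose broth at equal density from each type of agar, keeping fresh rich plates for the purpose and treating wild type identically.
5. I will also raise at least three starters per strain from separate glucose agar colonies, dilute those that grow to an OD600 of 0.1, and follow turbidity and viable counts. Counts, preferably on glucose agar, will reveal any late death that turbidity hides.
6. I will sequence any recovered mutant culture against its parent, since a suppressor could have arisen along the way.

Growth only from glucose agar, with no explanatory mutation, would point to culture history and remove the reason for this selection. Failure from both agars, with wild type growing, would suggest a real defect and justify going ahead. Friday's scheme will make the selection conditional on that answer.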